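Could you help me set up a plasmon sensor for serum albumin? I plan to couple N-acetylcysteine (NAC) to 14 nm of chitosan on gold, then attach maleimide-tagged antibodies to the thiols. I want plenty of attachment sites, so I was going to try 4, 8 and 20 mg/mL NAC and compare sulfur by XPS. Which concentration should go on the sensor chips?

Choose by film integrity first. At 8–20 mg/mL NAC these films thin, and a sulfur jump likely means lost chitosan, with much of the sulfur bound to gold and unavailable to maleimide.

Reject chips with a 162 eV peak, clearly increased gold signal, or an ellipsometric thickness below a buffer-only control. Thickness is essential because 8 mg/mL thins the film without any sulfur warning.

Make your sensors with 4 mg/mL NAC, 0.2 M EDC and 0.05 M sulfo-NHS in 0.1 M MES, pH 6.5, for 1 h at 37 °C.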